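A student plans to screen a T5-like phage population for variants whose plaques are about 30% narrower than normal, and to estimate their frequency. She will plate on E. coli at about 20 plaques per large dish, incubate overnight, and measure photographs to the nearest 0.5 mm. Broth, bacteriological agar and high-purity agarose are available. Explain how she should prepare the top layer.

Overlapping plaques are the obvious hazard in a size screen, but such sparse plating makes them rare. The real difficulty is that the trait is a distance traveled through a medium that she must choose.

A strong gel compresses that distance, probably by obstructing particle movement, and also lowers the number of plaques seen. In a conventional 0.5–0.75% overlay, normal plaques would be only about 1 mm across, so a 30% reduction would fall below her resolution. Counts could also drop severalfold, and she might wrongly report that variants were rare or absent.

She should use ordinary agar, starting at 0.3% over a 1.5% base. Agarose, despite its purity, can give plaques half as wide or smaller at the same low percentage, with lower counts. She should compare 0.2%, 0.3% and 0.5% agar at constant volume and host density to locate the plateau in count. Since size matters most, she should adopt 0.2% if it sets reliably and keeps plaques separate, allowing over 30 minutes for setting and incubating lid-up.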